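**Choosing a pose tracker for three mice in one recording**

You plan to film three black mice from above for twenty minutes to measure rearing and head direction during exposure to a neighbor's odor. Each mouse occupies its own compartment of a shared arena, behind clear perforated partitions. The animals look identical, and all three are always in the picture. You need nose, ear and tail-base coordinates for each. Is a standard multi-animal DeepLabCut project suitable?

**What to check.** Ask whether the bodies can crowd together in the image. When look-alike mice pile up, multi-animal DeepLabCut drops keypoints. For a fixed group that stays visible, you can then recover more correct points by drawing corrected identity markers onto the video and training a single-animal EfficientNet project with separate body parts for each mouse.

**What applies here.** The partitions keep the animals apart, so that crowding never occurs. Without it, the only benefit to expect from the marked workflow is fewer missing points, and you would pay for that with a second round of labeling and training.

**What to do.** Create the ordinary multi-animal project, label the landmarks on all three mice across their range of postures, and train. Hand-label some clips kept out of training, including moments when neighbors approach the same partition. Divide the number of correct points by all true points, so that omissions count against the score, and tally misplaced points and wrong identities separately. With that routine validation, go ahead in multi-animal mode.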